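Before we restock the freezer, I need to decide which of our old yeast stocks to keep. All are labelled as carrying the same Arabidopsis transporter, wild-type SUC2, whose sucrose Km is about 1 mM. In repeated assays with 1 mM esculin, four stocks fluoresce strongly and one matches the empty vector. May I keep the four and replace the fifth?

Reading background fluorescence at 1 mM esculin as a lack of activity is routine, but it can misclassify low-affinity SUT4-type transporters, which may need 8 mM. Your SUC2 has high affinity, and the same protein gives clear uptake in four stocks, so the routine reading holds. Stay at 1 mM, divide fluorescence by OD600, and keep the stocks that reproducibly exceed the empty vector. Replace the fifth with a fresh transformant. Assay performance differs from lab to lab, so check the replacement beside a good stock before freezing it.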